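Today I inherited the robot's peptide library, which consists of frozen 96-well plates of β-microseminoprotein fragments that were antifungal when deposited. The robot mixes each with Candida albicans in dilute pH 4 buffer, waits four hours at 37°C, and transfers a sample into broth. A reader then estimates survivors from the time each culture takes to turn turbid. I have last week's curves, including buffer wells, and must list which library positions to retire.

The layout needs more wells before it can support that list. Calcium blocks these peptides, and traces bound during storage are the likely reason that frozen stocks stop killing. Leaving calcium out of the diluent strips nothing off, so masked peptide and ruined peptide both give early regrowth.

Each position gets replicate wells with and without an equimolar EDTA premix, at 25 µM peptide. Each plate also gets buffer wells, EDTA-only wells and active reference peptides with EDTA. Chelator carried into the broth might delay growth and mimic killing, so I need a cell dilution series with the same carryover to convert times into survivors.

I will score 100 × (1 − treated survivors / control survivors), pairing plain peptide with buffer and the premix with EDTA alone. A position stays if either score meets the mark set by fresh material of that sequence, and rescued ones get flagged.

Nobody knows how complete recovery is, so failures get another run at twofold EDTA with matching controls. I will retire those that keep failing while the reference kills and EDTA alone is harmless.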